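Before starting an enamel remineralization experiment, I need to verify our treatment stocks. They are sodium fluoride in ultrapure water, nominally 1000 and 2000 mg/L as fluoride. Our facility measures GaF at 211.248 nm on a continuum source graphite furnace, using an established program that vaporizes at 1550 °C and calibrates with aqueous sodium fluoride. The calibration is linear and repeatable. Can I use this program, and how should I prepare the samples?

Dilute the stocks accurately into the linear range, then read them against the aqueous standards with the existing program. Hot vaporization causes bias when samples contain calcium, which probably captures fluorine as CaF, or phosphate, whose overlapping spectrum grows with heat. Such samples call for about 1300 °C and usually standard addition. Your stocks contain only sodium fluoride and water, just like the standards, so any sensitivity lost at 1550 °C is lost equally from both.

1. Make two successive hundredfold dilutions of each stock in clean plasticware. This gives nominal concentrations of 0.1 and 0.2 mg/L. Prepare independent duplicates to expose pipetting mistakes.

2. Prepare a blank and standards up to about 0.4 mg/L in the same water, using a separate fluoride source.

3. Condition the zirconium-coated platform as usual, taking palladium–zirconium modifier (5 µg palladium) and 30 µg gallium to 1100 °C. Once it is cool, deliver 6 µL of solution with a further 30 µg gallium and 20 µg sodium acetate.

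4. Keep pyrolysis close to 500 °C to avoid losing fluorine, and vaporize every solution at the facility's 1550 °C.

5. Confirm that the gallium line appears near 211.20 nm, showing that the reagent is in excess.

6. Run a blank after the top standard and between stocks to check for carryover. The gallium salt itself can contribute the equivalent of about 0.03 mg/L, so avoid diluting much further.

7. Average several injections, since individual readings can differ by around a tenth. Calculate stock concentration = 10,000 × (A_sample − A_blank)/slope, where A is integrated absorbance and the slope comes from your calibration in mg/L.

Compare the results with the nominal values, allowing for the replicate scatter. If you want independent confirmation, a fluoride electrode should agree, because all the fluorine in these stocks is fluoride.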